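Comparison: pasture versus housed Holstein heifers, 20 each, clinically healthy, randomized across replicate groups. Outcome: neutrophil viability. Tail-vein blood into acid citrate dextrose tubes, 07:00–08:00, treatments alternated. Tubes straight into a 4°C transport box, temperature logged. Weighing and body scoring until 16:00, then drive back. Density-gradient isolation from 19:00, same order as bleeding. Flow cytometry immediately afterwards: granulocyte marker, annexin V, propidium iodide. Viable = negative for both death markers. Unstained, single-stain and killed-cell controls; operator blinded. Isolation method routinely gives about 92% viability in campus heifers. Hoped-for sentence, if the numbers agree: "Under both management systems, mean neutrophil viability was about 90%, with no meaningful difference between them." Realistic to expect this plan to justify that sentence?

Your randomization, alternated bleeding and blinding protect the comparison from order and operator bias, and your staining controls should separate live from dying cells. Keeping the same processing order also gives both treatments similar storage times.

That storage is long, though. Blood drawn at 07:00–08:00 waits at least eleven hours before isolation starts, and forty samples will take further hours to process. Neutrophils are short-lived and sensitive to handling. Citrate dextrose and cooling slow their deterioration, but prolonged chilling followed by rewarming can promote activation, clumping and death, and can alter how they separate on a gradient. The temperature log only confirms that they stayed cold.

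Does the campus figure of 92% cover this? Only if that blood waits equally long, and nothing you describe says it does. Annexin V also counts early apoptotic cells that still have intact membranes, so your readout could fall well short of 90% in perfectly healthy heifers. I can't predict the size of that fall, but I can't dismiss it either.

Equal delay doesn't rescue the sentence, because you want to state an absolute viability, and shared storage damage could also obscure a treatment difference. Even a result near 90% would be ambiguous if damaged cells had been lost during isolation, leaving mainly survivors to be counted.

So I wouldn't expect the plan as written to justify that sentence. Have someone take the tubes to the laboratory straight after bleeding and begin isolation, ideally within two to three hours of collection, while weighing and scoring continue. If necessary, spread the bleeding over several mornings with both treatments represented on each. Also define "no meaningful difference" beforehand, and claim it only if the confidence interval, allowing for your replicate groups, falls within that margin.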